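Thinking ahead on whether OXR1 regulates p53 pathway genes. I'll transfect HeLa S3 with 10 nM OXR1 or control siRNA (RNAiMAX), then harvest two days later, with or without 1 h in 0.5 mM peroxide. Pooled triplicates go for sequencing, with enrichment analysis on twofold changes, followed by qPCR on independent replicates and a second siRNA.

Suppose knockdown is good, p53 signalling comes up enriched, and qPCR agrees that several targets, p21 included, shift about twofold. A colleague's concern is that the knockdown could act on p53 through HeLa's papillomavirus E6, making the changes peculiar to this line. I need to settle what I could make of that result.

Let's write down what differs between our two arms. Both have HPV18 E6, transfection reagent, siRNA and matched peroxide exposure. The remaining difference is OXR1 depletion, and agreement with a second siRNA in independent replicates makes an off-target effect or a pooling accident unlikely.

Does E6 really cancel? Its steady degradation of p53 is common to both arms and cannot itself create a twofold difference. It would fail to cancel if losing OXR1 changed E6 expression or its activity with the ubiquitin ligase E6AP. We would then need both siRNAs to alter that machinery enough to move functional p53 substantially, perhaps roughly twofold. That is possible, but nothing here points to it. OXR1's role in limiting oxidative stress gives us a more direct route to these genes, and the same route exists in cells without the virus.

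We should also separate a pathway label from a mechanism. Enrichment tells us that genes annotated to p53 signalling changed, but p21 and many others also respond to other stress-regulated factors. With p53 held low in HeLa, those inputs could account for much of the shift. This leaves the expression result intact, while limiting what we can say about p53 protein itself.

So we can conclude that OXR1 depletion changes the expression of several p53 pathway genes, including p21, about twofold in HeLa S3, directly or indirectly. An E6-specific artefact is an unlikely explanation and no reason to discard the result or change the plan. To claim that the effect is general and runs through p53, we would repeat the knockdown and qPCR in an HPV-negative pair, such as wild-type and TP53-null HCT116. Persistence in the wild type would show that E6 is unnecessary, and loss in the null would show p53 dependence.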